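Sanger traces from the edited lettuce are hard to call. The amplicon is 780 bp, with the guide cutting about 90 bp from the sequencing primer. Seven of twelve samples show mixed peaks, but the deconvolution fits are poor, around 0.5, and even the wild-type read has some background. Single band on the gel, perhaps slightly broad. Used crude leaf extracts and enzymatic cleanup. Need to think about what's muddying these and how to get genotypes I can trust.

My best bet is that the primer is too close. The first 40 or so bases are unreliable, leaving little clean sequence for alignment before the cut. I'll resequence wild type and two mixed samples with an internal primer 200 to 300 bp from the cut.

If wild-type background persists throughout, I'd suspect a second product, given the broad band, or leftover primers. A long 2% gel run should help distinguish them. A doublet calls for hotter annealing or primers checked against paralogues, while a sharp band points to cleanup, so I'd column-purify. Weak signal would implicate the crude extract, which I'd dilute tenfold.

I'll accept fits above about 0.9 with a clean control. Samples still messy only after the cut may be chimeric, so those go for amplicon sequencing.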